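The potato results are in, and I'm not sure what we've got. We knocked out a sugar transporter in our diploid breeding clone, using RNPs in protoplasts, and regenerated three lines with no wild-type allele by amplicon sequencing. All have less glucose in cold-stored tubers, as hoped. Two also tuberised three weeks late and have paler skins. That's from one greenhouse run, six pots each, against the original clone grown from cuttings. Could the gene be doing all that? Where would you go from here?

It could, but my bet is that the lower glucose comes from the knockout and the other traits from regeneration. Potato protoplasts often yield tetraploid, aneuploid or otherwise variant plants, and a true knockout effect should appear in all three lines. Sugar transport can affect tuberisation, though, so the third line might instead retain some function.

1. Check whether the two late lines came from the same callus or share identical edits, as they may be one event.
2. Check ploidy by flow cytometry or guard cell chloroplast counts, then sequence all three lines, the parent and any unedited regenerants deeply enough to call genotypes. Look for chromosome gains and losses, and for runs where the parent's heterozygous sites have become homozygous, especially on the target chromosome. Editing can cause this loss of heterozygosity without changing read depth, exposing recessive variants that could affect any of these traits.
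3. Revisit the alleles. An in-frame edit may still function, and an apparently homozygous edit can hide a large deletion or loss of heterozygosity.
4. Repeat from tubers of matched age and size, with eight to ten randomised pots per line, adding several unedited regenerants if available. Cuttings do not control for tissue culture, and carryover effects often fade after a tuber generation. Measure glucose, fructose and sucrose before and after storage at matched maturity, since immaturity changes sugars.
5. Cross the best diploid line and see which traits follow the edit in an F2 or sibling intercross, remembering that linked variants will follow it too. To exclude those, or if fertility prevents crossing, use complementation or more independent knockouts checked as in step 2.

If the line with normal timing proves to be a diploid null that retains the parent's heterozygosity, that is the one to take forward.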